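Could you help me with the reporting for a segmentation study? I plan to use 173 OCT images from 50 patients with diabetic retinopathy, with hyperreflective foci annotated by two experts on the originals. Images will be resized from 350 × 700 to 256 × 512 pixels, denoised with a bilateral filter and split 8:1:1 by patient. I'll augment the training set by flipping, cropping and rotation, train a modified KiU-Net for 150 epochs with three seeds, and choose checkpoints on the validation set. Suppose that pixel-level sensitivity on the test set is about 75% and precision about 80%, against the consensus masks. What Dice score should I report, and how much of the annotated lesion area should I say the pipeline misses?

Pixel-level Dice is the harmonic mean of precision and sensitivity, both measured here against masks drawn on the original images. Bilateral filtering preserves strong edges, though it could soften faint foci. Any it erases remain in the masks and count as false negatives, so that loss is already included in your 75%.

Dice is therefore 2 × 0.80 × 0.75 / 1.55, or **about 0.77**, and the pipeline misses **about 25% of the annotated lesion area**. This assumes both metrics come from the same pooled pixels, since averaging per image can give a different value. Report the mean and spread across seeds, with the test set size of roughly five patients.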